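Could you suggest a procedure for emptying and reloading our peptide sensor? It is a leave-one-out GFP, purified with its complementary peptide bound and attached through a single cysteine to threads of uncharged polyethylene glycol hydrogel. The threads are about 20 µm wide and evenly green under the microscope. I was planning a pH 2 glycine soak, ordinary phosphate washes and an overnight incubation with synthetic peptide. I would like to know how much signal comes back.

Strip the threads in low-salt acid, as you planned. At pH 2, charge repulsion helps drive out the old peptide, and removing it thoroughly gives you a dark baseline.

This approach causes trouble when the sensor sits in a positively charged material, such as Ultrabithorax fibers. There, negative residues around the empty pocket appear to bind the scaffold on neutralization, and 1.0–1.25 M NaCl is needed during stripping and refolding to keep the site available. Your hydrogel is uncharged, so it offers no such attraction to screen. Ordinary buffers are the right starting point.

1. Image the threads and record their diameters. Set some aside untreated, and include hydrogel without sensor as a blank.
2. Soak the test threads for 10 minutes in plenty of 100 mM glycine-HCl, pH 2.0, with no added NaCl. Draw off the acid so that the released peptide leaves with it.
3. Wash three times, for 10 minutes each, in 100 mM sodium phosphate, pH 8.0.
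4. Image again in that buffer. Acid itself quenches GFP, so darkness at pH 2 does not prove that the peptide has gone.
5. Divide the threads between the same buffer with 120 µM peptide and buffer alone. Leave both overnight at 25°C, protected from light.
6. Image with unchanged settings, subtract the blank, divide by diameter, and express each value relative to untreated threads.

The difference between the two groups is the signal recovered through fresh peptide, and their ratio tells you how clearly you can detect it. If the buffer controls remain bright, suspect leftover peptide or sensor oligomers, and try longer stripping or a lighter sensor loading. If neither group brightens, check the peptide stock and whether the unattached protein refolds after acid.

Treat these times as starting values. One successful reload will not establish reusability or sensitivity, so follow it with repeated cycles and a peptide dilution series.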